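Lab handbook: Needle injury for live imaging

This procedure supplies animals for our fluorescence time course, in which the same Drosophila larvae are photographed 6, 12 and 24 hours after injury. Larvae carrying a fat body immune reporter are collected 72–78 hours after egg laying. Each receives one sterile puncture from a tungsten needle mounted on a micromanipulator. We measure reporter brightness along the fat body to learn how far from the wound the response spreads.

1. **Make every puncture under mineral oil.** Use 50 µL on about eight layers of parafilm. Larvae are pressurized, and in PBS their gut and fat body regularly burst out, ruining the tissue you meant to image. Do not rely on the manipulator's precision to prevent this. Oil keeps the organs inside.
2. **Enter the side of abdominal segment 7 or 8 with a roughly 1 µm tip.** A consistent site makes animals comparable.
3. **Leave the larvae in oil on ice for ten minutes, then return them to food.** Chilling probably quiets contractions while sealing begins.
4. **Give unwounded controls identical oil and cold exposure.** Otherwise, handling could be mistaken for an injury response.
5. **Discard animals with protruding tissue, and image wounded larvae only if the site has a melanized clot.** The clot confirms the injury.
6. **Run a pilot first.** The benefit of oil is a bench observation without measured rates. Count protrusions after chilling and survivors the next day. If protrusions are frequent, check oil coverage before adjusting needle depth.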